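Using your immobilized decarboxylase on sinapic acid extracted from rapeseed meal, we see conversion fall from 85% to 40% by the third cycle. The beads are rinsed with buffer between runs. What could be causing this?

My best bet is fouling by the product. Canolol is poorly soluble in water and readily forms oligomers, which build up on the beads along with rapeseed phenolics, blocking pores and inactivating the enzyme. Buffer removes little of this, and beads that darken with each cycle would be a good clue. Try two short washes with 10 to 20% ethanol in buffer, followed by plain buffer, checking first that fresh beads tolerate it.

Next is leaching, especially if the enzyme is adsorbed, affinity bound or entrapped. Covalent attachment or mild crosslinking, starting around 0.1% glutaraldehyde on a small portion, should help. The third possibility is ordinary inactivation over the run time, for which I'd drop the temperature by 5 to 10 °C. Check the final pH too, since decarboxylation pushes it up, and make sure you aren't losing beads during rinsing.

To tell these apart, run equal portions of fresh beads through three cycles with extract, pure sinapic acid or buffer alone, then assay them all on pure substrate. Use initial rates, because final conversion can hide early losses. A decline only with extract points to impurities, which calls for cleaning up the feed, for example by acidifying and extracting into ethyl acetate. A decline with both substrates implicates canolol, while a similar loss in buffer means leaching or instability. For leaching, remove the beads partway through a run and see whether the liquid keeps converting.

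For your next attempt, I'd combine the ethanol wash with shorter cycles, protected from light and under nitrogen if convenient. If washing isn't enough, remove canolol as it forms with an overlay such as heptane, after checking bead compatibility. Enzyme that has reacted with oxidized phenolics won't recover, so the fallback is replacing some of the beads each cycle.

Put the washes on the HPLC as well. Fresh beads can adsorb sinapic acid, so that first 85% may be inflated if it's based on substrate disappearance.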